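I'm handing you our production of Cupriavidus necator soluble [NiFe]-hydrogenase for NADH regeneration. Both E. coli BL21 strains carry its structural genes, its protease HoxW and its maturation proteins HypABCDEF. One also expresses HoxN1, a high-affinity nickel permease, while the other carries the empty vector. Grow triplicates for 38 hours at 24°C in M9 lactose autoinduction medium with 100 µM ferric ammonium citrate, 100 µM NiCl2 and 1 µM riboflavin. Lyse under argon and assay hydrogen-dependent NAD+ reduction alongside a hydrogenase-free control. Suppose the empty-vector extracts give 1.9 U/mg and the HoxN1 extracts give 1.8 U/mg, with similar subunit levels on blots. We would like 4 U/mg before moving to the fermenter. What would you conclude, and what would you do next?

The tempting reading is that nickel delivery isn't limiting and HoxN1 can go, so let's see whether that holds. I wouldn't treat 1.8 and 1.9 as different without their scatter. Could the permease have cost us hydrogenase expression? The similar blots argue against that, although they don't tell us how much enzyme is mature. Background NAD+ reduction is covered by your hydrogenase-free control, and argon makes damage during lysis an unlikely explanation.

Now look at the nickel, though. As I know it, HoxN is a high-affinity, low-capacity transporter suited to nanomolar concentrations. We're supplying 100 µM in minimal medium, where nonspecific uptake could easily swamp its contribution. A working permease and an inactive one could both give this tie.

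Does that mean nickel is already optimal? Only if the excess is harmless, and M9 has little of the amino acid content that binds nickel in rich broth. Excess nickel can disturb iron handling and iron-sulfur clusters, and this enzyme needs both an active-site iron and several clusters to reduce NAD+. Both strains could therefore be making normal amounts of partly inactive protein. HoxN1 might let us lower nickel enough to relieve that stress while still filling the active site.

The other candidate is maturation. You haven't listed HypX, which I know supplies the CO ligand during aerobic growth in Cupriavidus. That could cap both strains, but testing it takes a new construct, and we'd be judging it in a medium that may be inhibitory.

So I'd conclude only that HoxN1 adds nothing detectable at 100 µM nickel. I'm confident this comparison can't dismiss it, and much less sure that lowering nickel will double activity. Next I'd grow both strains in triplicate with 0, 0.1, 1, 10 and 100 µM added NiCl2, keeping everything else fixed. My bet is that the HoxN1 strain peaks around the low micromolar range, above today's value, though results on nickel dose differ between labs and hydrogenase systems. Let's keep the permease and hold the fermenter until we have that curve.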